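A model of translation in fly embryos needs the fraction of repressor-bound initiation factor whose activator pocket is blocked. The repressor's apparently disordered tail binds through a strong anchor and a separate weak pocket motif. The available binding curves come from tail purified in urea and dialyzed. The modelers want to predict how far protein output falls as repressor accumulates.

Let J be the ratio of doubly attached to anchor-only complexes, and A the anchor's dissociation constant. Summing both states gives an overall constant A/(1 + J), while the blocked fraction is J/(1 + J). As J vanishes, blocking disappears, yet binding retains the anchor's strength.

J may depend on local structure that dialysis fails to restore. Therefore, purify the tail cold without denaturants, and measure blocking by displacement of a pocket-specific probe before modeling. How often urea does such harm is unknown, so test the old batch alongside.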